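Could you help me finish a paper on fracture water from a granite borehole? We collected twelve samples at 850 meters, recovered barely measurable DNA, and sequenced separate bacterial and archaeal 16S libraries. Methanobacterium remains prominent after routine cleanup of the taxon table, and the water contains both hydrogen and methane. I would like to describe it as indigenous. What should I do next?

Extraction blanks can contain methanogen DNA, which published contaminant lists overlook because they were built mainly from bacterial surveys. Neither your cleanup nor the gases therefore establish residence.

Sequence your field, drilling water, extraction, and no-template controls with both primer sets, even if no band appears. Bacteria-specific primers cannot clear Methanobacterium. Compare its exact variants across unfiltered samples and controls. Report recurring variants absent from controls as probable residents. Report comparably represented ones as possible contaminants, after checking for carryover from samples. Without archaeal controls, state that their origin is unresolved.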